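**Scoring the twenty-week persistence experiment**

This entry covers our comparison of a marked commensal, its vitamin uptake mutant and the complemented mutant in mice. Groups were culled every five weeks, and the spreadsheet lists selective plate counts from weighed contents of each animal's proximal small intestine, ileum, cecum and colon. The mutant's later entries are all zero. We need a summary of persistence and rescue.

1. Check the sample source, because zeros from feces can conceal months of internal carriage and call for plating gut segments. These counts already come from separate segments, so analyze them as they stand.
2. Divide colonies by grams of contents plated, so that unequal samples are comparable.
3. Report the mutant as undetected at those sites, giving each sample's one-colony limit, because scant contents reduce sensitivity.
4. Compare the three strains' loads and fractions positive within each segment and date, because rescue can vary by region.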